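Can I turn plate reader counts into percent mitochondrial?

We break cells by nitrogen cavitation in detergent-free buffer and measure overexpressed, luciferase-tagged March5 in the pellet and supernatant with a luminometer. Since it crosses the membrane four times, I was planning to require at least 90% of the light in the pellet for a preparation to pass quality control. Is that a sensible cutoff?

Best answer: Drop that cutoff. Much of your March5 could leave the membrane after the cells break, whatever instrument reads it. The extracting ATPase p97 may be responsible, so put 10 µM NMS-873 in the cold cavitation buffer and process a vehicle sample in parallel. After removing nuclei, spin at 3,000 × g and then 100,000 × g. Divide the final supernatant's counts by the total from all three fractions, using equal cell equivalents. A decrease with inhibitor suggests release in the tube. Its independent benefit remains unproven, so verify the location microscopically.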